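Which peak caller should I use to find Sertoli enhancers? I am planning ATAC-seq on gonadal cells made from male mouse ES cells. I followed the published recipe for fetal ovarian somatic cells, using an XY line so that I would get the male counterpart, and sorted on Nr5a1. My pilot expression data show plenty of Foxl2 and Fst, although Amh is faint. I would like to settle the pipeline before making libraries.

Profiles like yours arise because that recipe steers gonadal progenitors toward ovarian fate even when they carry a Y chromosome. Nr5a1 marks gonadal cells of both sexes, so any peak caller would give you largely ovarian-type enhancers. Remake the cells first.

Leave everything before day 4 alone, including CHIR99021, which drives Nr5a1 induction. On day 4, feed with the WNT inhibitor IWR1 at 20 μM, together with BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Use 10% KnockOut Serum Replacement if you can. The familiar 2 μM dose of IWR1 is tenfold below the established condition, and the minimum effective dose is unknown. Although BMP promotes ovarian development in embryos, you need not block it, because functional Sertoli-like cells form in its presence.

Around day 8, collect Nr5a1-high, Sox9-high, PDGFRα-negative cells. Before making libraries, confirm that Amh and Dhh have risen and Foxl2 has fallen relative to untreated Nr5a1-positive cells. Also stain for AMH and PAX8, since Pax8-positive supporting-like cells express Sox9 and could contribute misleading peaks.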